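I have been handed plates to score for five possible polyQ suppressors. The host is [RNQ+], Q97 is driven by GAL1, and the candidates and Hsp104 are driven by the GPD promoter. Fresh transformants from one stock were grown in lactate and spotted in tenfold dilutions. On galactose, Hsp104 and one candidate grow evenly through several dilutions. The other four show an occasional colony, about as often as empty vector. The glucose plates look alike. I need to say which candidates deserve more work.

Ordinarily I would score even growth and ignore stray colonies, a habit that can miss real suppressors when they are switched on together with Q97. Aggregation then takes only hours, and a protein starting from nothing may rescue just a few cells. In that design I would grow the cultures overnight in galactose before spotting.

Here, though, the candidates are on the GPD promoter, which is constitutive. They were being expressed throughout growth in lactate, well before Q97 appeared, so there is no induction lag to make up. The plates agree, since Hsp104 already rescues uniformly and the stray colonies are no more common with candidates than with vector.

I will therefore score these plates as they stand. I will use glucose to check loading, record the last dilution with even growth on galactose, and compare it with vector across independent transformants. That gives me one hit and four candidates with no detectable suppression under these conditions. Their occasional colonies count as background escapers. Next I will retransform the hit and check that it still makes Q97.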